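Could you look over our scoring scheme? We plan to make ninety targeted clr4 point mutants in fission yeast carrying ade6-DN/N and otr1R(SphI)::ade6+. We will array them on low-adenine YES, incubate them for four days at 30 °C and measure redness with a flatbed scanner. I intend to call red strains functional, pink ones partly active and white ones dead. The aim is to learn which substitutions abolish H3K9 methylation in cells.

Anchor the inactive end of your scale to a real null. In an ade6 deletion background, cells without H3K9 methylation remain pink, while the nearly white null belongs to missense backgrounds such as ade6-m210. Your scheme would label dead variants as partly active.

1. Check the shade locally, as laboratories do not all get the same result. Put the parent, clr4∆ in that parent and a native ade6+ strain on every array.

2. Shortlist variants whose redness matches clr4∆. Should that control be no pinker than ade6+, shortlist all the pale ones.

3. Keep anything whiter than the null in a separate group. Paler color is no evidence of more complete loss.

4. Restreak the shortlist and verify desilencing by RT-qPCR of the reporter. Measure tlh or cenH RNA as well, with clr4∆ and an RNAi mutant as references.

5. Perform H3K9me2 ChIP at dg and tlh, normalized to act1.

Report that a substitution abolishes methylation only when the signal falls to background at both sites.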